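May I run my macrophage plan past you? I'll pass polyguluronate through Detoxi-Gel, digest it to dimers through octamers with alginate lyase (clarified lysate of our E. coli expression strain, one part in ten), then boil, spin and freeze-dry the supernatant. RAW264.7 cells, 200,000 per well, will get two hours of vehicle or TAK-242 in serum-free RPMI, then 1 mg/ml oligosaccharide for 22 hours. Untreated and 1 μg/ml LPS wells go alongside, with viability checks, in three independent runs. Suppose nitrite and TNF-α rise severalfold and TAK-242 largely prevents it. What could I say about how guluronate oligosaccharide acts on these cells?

Let's list what the treated wells receive that the untreated wells don't. We have oligosaccharide, but also everything from the E. coli lysate that survives boiling and spinning. That includes LPS, which tolerates boiling and largely stays in the supernatant. Our Detoxi-Gel step comes before the lysate goes in, so it cannot remove any of this.

How much would we need? RAW264.7 cells respond to around a nanogram per millilitre. Crude lysate plausibly contains tens of micrograms per millilitre or more. If we digest at roughly 10 mg/ml polymer and dose at 1 mg/ml, each well gets the equivalent of 1% lysate, or roughly hundreds of nanograms of LPS per millilitre. Serum-free medium reduces sensitivity by removing LPS-binding protein, but is unlikely to offset that excess. Even losing nine tenths in the spin would probably leave enough.

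Do our controls separate the two explanations? TAK-242 blocks TLR4 signalling whether LPS or oligosaccharide triggers it. The LPS wells show that the cells respond, viability checks exclude killing, and independent runs repeat the contamination. None of these subtracts the lysate.

So we could say only that the preparation activates these cells largely through TLR4, with endotoxin the likeliest cause. We could not assign any activity to the oligosaccharide itself. We should carry a lysate-only mock digest through identical processing, alongside undigested polymer, and remake the product with purified, low-endotoxin lyase. We should then remove endotoxin after digestion and measure it in the final material with a spike-recovery check. Activity that survives this cleanup and polymyxin B, with an inactive mock digest, would support TLR4-dependent action by the oligosaccharide.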